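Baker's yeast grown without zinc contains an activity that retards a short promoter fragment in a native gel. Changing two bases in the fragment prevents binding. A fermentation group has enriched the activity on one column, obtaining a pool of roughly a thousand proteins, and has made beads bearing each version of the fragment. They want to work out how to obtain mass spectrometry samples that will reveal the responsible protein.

A thousand proteins remain, so nonspecific binders probably far outweigh the factor. Let either bead capture a fraction s of a contaminant present in amount B. Let wild-type and mutant beads capture fractions w and m of the factor, present in amount F.

One pass yields wF + sB and mF + sB. Background dominates both, and because m exceeds zero, rejecting proteins found in the control can reject the factor.

Now pass each supernatant over fresh beads of the opposite type. Assuming constant capture fractions, the second beads hold these amounts:

- Mutant followed by wild-type gives w(1 − m)F + s(1 − s)B.
- Wild-type followed by mutant gives m(1 − w)F + s(1 − s)B.

Background stays matched and falls most for the stickiest proteins. Meanwhile, the factor's ratio between samples improves by (1 − m)/(1 − w).

The gain requires small m, large w and a factor that survives both incubations. Practical evidence is sparse, so check by gel shift that activity survives the first mutant beads and largely disappears with wild-type beads. Then wash and salt-elute the second beads identically, and rank proteins enriched in the active eluate by spectra and distinct peptides.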